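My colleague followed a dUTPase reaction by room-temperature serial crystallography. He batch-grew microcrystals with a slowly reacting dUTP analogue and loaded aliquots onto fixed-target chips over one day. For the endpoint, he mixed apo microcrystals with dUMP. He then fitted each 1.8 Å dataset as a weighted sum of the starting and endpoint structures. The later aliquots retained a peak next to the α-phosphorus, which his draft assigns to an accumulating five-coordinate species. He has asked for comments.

The assignment is premature, because the endpoint was never produced by the reaction being followed. Externally supplied dUMP can bind with its phosphate relaxed. When cleavage happens inside the crystal, the inverted phosphate can keep its incoming oxygen opposite the broken bond, and it need not have ordered metal or leaving group to do so. No weighting of his two structures can supply an oxygen that both lack, so ordinary product could masquerade as an accumulating intermediate.

He should keep some of the original slurry until hydrolysis ends, avoiding any storage buffer containing fresh analogue. Phosphorus-31 NMR can guide the timing, but rates in crystals may differ, so he should measure chips at several ages. The endpoint is reached when omit maps show a well-defined monophosphate and no β- or γ-phosphate.

He should then build that phosphate from ligand-free maps and repeat every fit with it, keeping substrate and product tetrahedral and their occupancies summing to one. If the peak disappears, no third species is needed.

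Support for this comes from just one enzyme, and product might relax or escape in his slurry. Overlaying the two endpoints will show whether they really differ.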